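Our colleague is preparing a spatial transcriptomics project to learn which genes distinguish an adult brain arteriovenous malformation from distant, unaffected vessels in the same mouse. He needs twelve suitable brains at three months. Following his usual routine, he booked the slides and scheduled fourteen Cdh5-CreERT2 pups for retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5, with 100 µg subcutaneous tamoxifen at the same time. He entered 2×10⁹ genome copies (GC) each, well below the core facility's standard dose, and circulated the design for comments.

The gene comparison depends on having distant, unaffected tissue in a living adult, and this dose threatens both. Facility doses are meant to transduce many cells, whereas a few lesions require very few initiating events. Even 1×10⁹ GC yields close to 60 lesions per brain and lowers survival. His reference regions could lie beside other malformations, masking real expression differences.

He should aim for two lesions and multiply by roughly 1.6×10⁷ GC per lesion, giving about 3×10⁷ GC per pup. That is 10 µL at 3×10⁹ GC/mL, diluted serially in PBS with 0.001% Pluronic F-68. Since evidence for the conversion is sparse, he should try 1×10⁷, 3×10⁷ and 1×10⁸ GC from his lot and check counts, spacing and three-month survival before committing slides.

Some brains will then have no lesion. If 85% have one or more and 80% of mice survive, he needs 12/(0.85 × 0.8), or 18 Cre-positive pups, plus a margin and empty-vector controls given tamoxifen. He should map each whole brain before choosing reference regions.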